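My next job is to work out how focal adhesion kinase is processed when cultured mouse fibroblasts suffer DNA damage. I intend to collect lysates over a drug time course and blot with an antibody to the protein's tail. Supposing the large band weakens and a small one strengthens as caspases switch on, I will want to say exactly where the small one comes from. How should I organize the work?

I need to know whether the small protein requires FAK at all. In etoposide-treated mouse embryonic fibroblasts, FAK falls and a 40 kDa band rises beside active caspase 3, yet that band is FRNK, made from a separate induced transcript. It matches FAK's tail, so my antibody would see both. Finer time points would only describe the coincidence better.

The decisive material is therefore a line without FAK that keeps the internal transcription unit. Fak exon 15 knockouts would do, whereas deleting the whole locus would remove both candidates. Any band that damage induces in the exon 15 cells cannot be a piece of FAK.

That would still leave it unnamed. I will also treat normal cells with and without QVD-OPh, verify that caspases are blocked, and compare both with untreated cells by blot and by RT-PCR for the FRNK-specific noncoding exon. A surviving band with induced transcript points to FRNK, and deleting the Frnk-specific region should then abolish it.

I will request the knockouts now and design site mutants only if the band needs FAK.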